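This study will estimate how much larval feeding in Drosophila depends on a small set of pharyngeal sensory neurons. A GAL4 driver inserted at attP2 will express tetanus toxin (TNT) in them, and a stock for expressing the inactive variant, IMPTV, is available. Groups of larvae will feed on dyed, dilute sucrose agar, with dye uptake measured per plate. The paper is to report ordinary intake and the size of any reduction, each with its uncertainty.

Rationale. An inactive-toxin group can score below normal. Early third instar larvae expressing IMPTV under R58F10-GAL4 are less attracted to dilute synthetic pheromones than non-expressing larvae, but more attracted than TNT larvae. Used as the only control there, IMPTV makes both normal attraction and the total deficit look too small. We will guard against a similar shortfall in feeding by measuring ordinary intake directly.

Step 1. We will rear three genotypes in matched backgrounds: UAS-TNT with empty attP2, driver with UAS-IMPTV, and driver with UAS-TNT. The first expresses neither toxin and is the reference for ordinary intake.

Step 2. Every session will include all three, at the same age and sucrose concentration. The plate will be the unit of replication.

Step 3. We will call the three means B, I and T, respectively, and report B as normal intake.

Step 4. We will estimate three differences with 95% confidence intervals. B − T is the total deficit. B − I is the shortfall that occurs without synaptobrevin cleavage. I − T estimates the further loss from synaptic block, provided that backgrounds and expression levels are comparable. The IMPTV group stays in the design because B − T alone could credit silencing with a loss that needs no cleavage.

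Step 5. If I falls below B, we will test the driver alone and UAS-IMPTV alone beside the main groups. Should either also score low, we will try backcrossing or replacing that line and measure again.

Step 6. IMPTV will substitute for the baseline only where B − I lies within a narrow interval around zero. If B is unavailable, we will label I as intake in IMPTV-expressing larvae and state that normal intake may be higher.

The headline results will be B and B − T, with I − T reported as the conservative effect of silencing.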